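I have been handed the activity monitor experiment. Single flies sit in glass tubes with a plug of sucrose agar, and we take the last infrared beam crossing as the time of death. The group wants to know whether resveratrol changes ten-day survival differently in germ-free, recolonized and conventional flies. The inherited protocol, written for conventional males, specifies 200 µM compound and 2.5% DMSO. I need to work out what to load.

A rushed run could report that resveratrol harms germ-free flies when the solvent was killing them. They can die on 2.5% DMSO even where conventional flies do well, and a silent beam cannot tell me the cause. Adding solvent-free tubes would diagnose the failure, but I would still have to start over.

So I will cast the plugs at 0.25%. Dividing 200 µM by 0.0025 gives an 80 mM stock, and 20 mL of agar takes 50 µL. I need to see it fully dissolved before filtering.

I cannot assume that level is harmless, since the evidence covers one strain and my tubes are a different setup. My first monitor will hold germ-free flies on vehicle or plain agar for ten days, with the sexes scored apart.

For the real run, all three microbial groups get plain, vehicle and resveratrol tubes. That means fresh conventional data, and no exemption for recolonized flies, whose bacteria may not protect them. If vehicle flies die sooner anywhere, I will lower the solvent and repeat. Otherwise, I will compare resveratrol's effects, each measured against its own group's vehicle.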